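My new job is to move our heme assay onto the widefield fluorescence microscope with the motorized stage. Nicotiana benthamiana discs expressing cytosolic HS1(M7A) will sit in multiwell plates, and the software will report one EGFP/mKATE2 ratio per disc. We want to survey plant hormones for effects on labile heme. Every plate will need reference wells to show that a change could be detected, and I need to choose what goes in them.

My instinct is to fill them with hemin. However, these discs give no detectable HS1(M7A) response to a 0.5 mM bath without surfactant, and changing microscopes doesn't change the tissue. I could spend weeks adjusting good optics to chase a missing signal.

Pushing the plant's own pathway does move cytosolic heme in this material, so I'll start there.

First, I'll punch age-matched leaves and spread each plant's discs across treatments.

Second, my high-heme wells get the precursor 5-aminolevulinic acid (ALA) at 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours under foil. Tris alone is their comparison. More heme means quenched EGFP with steady mKATE2, so I'm looking for a lower ratio.

Third, my low-heme wells get gabaculine at 125, 250 and 500 µM in PBS for 24 hours, next to plain PBS. It inhibits ALA production, so there I'm looking for a higher ratio.

Fourth, hemin deserves a place on the pilot plates, since not all labs see the same thing with it. I'll run 0.5 mM hemin and its vehicle for the same 24 dark hours as the 1 mM ALA and Tris wells. Hemin stuck to the outside absorbs light and might fool the camera, so I also need discs that are only dipped for a moment.

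Fifth, I'll rinse everything, hold exposures constant and have the software measure disc centers, clear of the cut cells. Then I'll repeat with fresh plants.

If neither ALA nor hemin shifts the ratio, I'll go through expression, filters and solutions before screening anything. If soaked discs consistently fall below both vehicle and dipped discs, hemin earns its wells. If ALA alone responds, I won't have learned whether hemin got into the cells, but I will have my layout: ALA, gabaculine and their two buffers on every plate.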